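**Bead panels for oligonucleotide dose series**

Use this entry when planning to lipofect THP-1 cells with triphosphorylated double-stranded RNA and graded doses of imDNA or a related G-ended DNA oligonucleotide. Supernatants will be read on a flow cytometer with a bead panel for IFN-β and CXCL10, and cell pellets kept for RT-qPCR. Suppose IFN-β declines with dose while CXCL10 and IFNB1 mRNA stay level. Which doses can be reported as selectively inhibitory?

The telling detail is that IFN-β protein declines while its message stays. With imDNA in these cells, that pattern comes with global translational shutdown and reduced viability. CXCL10 escapes, although how is unknown. Beads measure the same secreted proteins as an ELISA, so they give the same false reassurance.

1. **Plate matching wells for MTT at 20 hours at every dose.** No secreted analyte can certify that the cells are healthy.

2. **Measure translation wherever protein falls without mRNA.** At 6 hours, add 1 µg/ml puromycin for 10 minutes, lyse, and immunoblot for puromycin. Divide by total protein staining so that uneven loading is not mistaken for reduced synthesis.

3. **Run the controls alongside.** Untreated cells give the baseline, RNA plus a T-ended oligonucleotide accounts for stimulation and transfection, and cycloheximide shows that the blot detects shutdown.

4. **Repeat these checks and RT-qPCR in any rescue experiment.** Caspase inhibition can restore IFN-β secretion with much more mRNA while translation and viability remain impaired.

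5. **Reserve gradients for claims about particular transcripts.** Puromycin reports only overall synthesis. At 8 hours, add 100 µg/ml cycloheximide, ultracentrifuge cytosolic lysate on 10–50% sucrose, and trace absorbance at 254 nm. Add 1 ng/ml Gaussia luciferase RNA to four fractions to normalize RT-qPCR. Loss of polysomes, with IFNB1 lighter and CXCL10 heavier than in the control, indicates selective escape. Measure endogenous messages, since reporters with CXCL10 untranslated regions can miss it.

6. **Classify each dose, because the next step differs.** Where both cytokines fall with translation, record general toxicity and try less oligonucleotide or another batch. Where only IFN-β protein falls and both checks pass, examine retention, protein stability, assay interference or interferon-specific translation. Where either check fails, do not report that dose as selective, however flat the CXCL10 curve is.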